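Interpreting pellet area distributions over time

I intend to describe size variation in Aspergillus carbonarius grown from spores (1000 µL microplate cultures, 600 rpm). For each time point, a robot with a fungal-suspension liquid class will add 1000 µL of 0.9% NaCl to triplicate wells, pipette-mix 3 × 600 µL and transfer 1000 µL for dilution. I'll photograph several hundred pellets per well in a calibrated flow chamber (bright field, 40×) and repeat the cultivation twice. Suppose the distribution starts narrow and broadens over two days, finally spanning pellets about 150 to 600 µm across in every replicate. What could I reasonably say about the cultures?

Suppose the reported broadening proved wrong even though calibration and replicates agreed. The fault would have to lie in something done identically to every sample before imaging, which points to mixing and transfer.

One possibility is that pipetting breaks older pellets, creating a spread that was absent from the well. To account for the result, it would have to turn a substantial share of large pellets into pellet-like pieces hundreds of micrometres across. Yet pellets are cohesive, entangled mycelium, and these have grown under continuous shaking at 600 rpm. A few strokes with a liquid class intended for fungal suspensions might shed loose hyphae or separate weak aggregates, but are unlikely to produce a fourfold diameter range. Extensive breakage should also leave torn outlines and debris in the photographs.

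The other possibility is selective sampling, since large pellets settle faster and can be hindered at the tip. Typical 1 mL tips have openings of roughly 0.8 to 1 mm, so some loss near the upper size limit is conceivable. However, mixing just before withdrawing half the suspension limits settling bias, and losing large pellets would tend to narrow the distribution. This calls for care in treating 600 µm as an absolute maximum, but it would not explain the broadening.

The reasonable conclusion is that, under these conditions, the cultures reproducibly develop from a narrow size distribution into a heterogeneous pellet population over two days. The final diameters of about 150 to 600 µm correspond to projected areas of roughly 0.018 to 0.28 mm² for round pellets, a sixteenfold span. Medians and interquartile ranges describe this well, and the coefficient of variation will show whether the spread grows faster than the mean. The distributions alone do not distinguish uneven germination, unequal growth, aggregation or fragmentation during cultivation as the cause.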